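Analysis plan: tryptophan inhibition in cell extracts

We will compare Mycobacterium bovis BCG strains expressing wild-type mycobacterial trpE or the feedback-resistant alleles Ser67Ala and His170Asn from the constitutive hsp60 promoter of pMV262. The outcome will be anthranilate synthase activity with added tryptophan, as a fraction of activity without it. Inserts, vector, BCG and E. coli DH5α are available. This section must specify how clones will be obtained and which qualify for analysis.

Both variant ligations will be electroporated directly into BCG, a route that gives correct clones. Only the wild type will pass through DH5α. The two variant constructs consistently fail to clone in that strain, so requiring an E. coli miniprep would eliminate both experimental groups.

Competent BCG will be prepared in advance. Cut vector will receive 0.5 µL alkaline phosphatase for 30 minutes before ligation. Desalted ligations will initially be pulsed at 2.5 kV, 25 µF and 1,000 Ω in 0.2 cm cuvettes. Because the yield is uncertain, the entire suspension will be plated after antibiotic-free recovery. Selection will run for three weeks at 37°C on 7H11 containing 25 µg/mL kanamycin. Clones will qualify after restriction digestion, sequencing and colony PCR spanning vector-insert junctions, which excludes signal from chromosomal trpE.

A reviewer may ask, "Does anyone know why DH5α won't take them?"

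The mechanism is not settled. Unchecked enzyme activity probably harms E. coli. Obtaining the strains does not require that answer, so we will construct both variants in BCG from the outset.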